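A peptide channel blocker that is dissolved once and frozen for a long series of experiments can weaken before the series ends. This appears to happen with dendrotoxins used to block Kv1 potassium channels in mouse cerebellar slices, even when aliquots are prepared as the supplier recommends. The toxin may lose activity during storage, although differences between cells, slices or toxin lots could also mimic ageing. Bath application of 100 nM for about ten minutes is workable, but it does not guarantee block with old stock. Weak stock makes you underestimate the channels' contribution, and recording more cells with it cannot remove that bias.

1. Track the age of the stock from the day it was dissolved, and note it for every recording. About four weeks is a workable cutoff, though it is not a measured shelf life.

2. Measure with small effects in mind, because a weakened response is easy to mistake for none. In mouse deep cerebellar nuclei, dendrotoxins make spike threshold more negative by an average of only about 1.5 mV in putative GABAergic neurons and about 4 mV in the larger, putative principal neurons. A workable way to detect this is to block fast synaptic transmission and compare averages of at least 50 spikes in the same cell before and during toxin. Inject steady current to restore the voltage between spikes, which affects spike shape and can shift either way under toxin.

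3. Before interpreting a weak or null result from older stock, compare that stock with freshly dissolved toxin, ideally from the same lot, on a known response such as the threshold shift in principal neurons. Use several cells for each, in interleaved slices with the same concentration, exposure and perfusion system. A consistently smaller response to the stored aliquot indicates that it has weakened.

4. If the stored stock is weaker, or none remains to test, the first thing to try is repeating the key recordings with fresh toxin.

The concern applies to frozen aliquots of dendrotoxins alpha, I and K. How fast or how far potency falls isn't established, nor is whether other storage conditions or other peptide blockers carry the same risk. With toxin that gives a full-sized known response, and measurements precise enough to exclude a meaningful effect, you can interpret a null result as usual. By default, plan to finish recordings within about four weeks of dissolving the toxin, and treat a null result from older or undated stock as inconclusive until a positive control or a repeat with fresh toxin supports it.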